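Dear student,

An immunologist would naturally assume that OX40-Cre, a mouse line made for deleting genes in certain T cells, leaves skin alone. Yet it deletes them in normal epidermis and hair follicles too, so T cells can take the blame for lesions they never started.

A physiologist might likewise trust the G42 line to flag rapidly firing inhibitory neurons, as it does in neocortex. In the olfactory piriform cortex it flags different, slower cells. Each tool's reputation has travelled further than its testing.

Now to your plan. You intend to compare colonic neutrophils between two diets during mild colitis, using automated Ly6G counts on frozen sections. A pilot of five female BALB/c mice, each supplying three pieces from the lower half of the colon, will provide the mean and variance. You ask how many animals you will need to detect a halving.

That calculation rests on one identifier used far from home, where unrelated cells may answer to it. Like the Cre line, Ly6G takes in an epithelium; like G42, its meaning depends on location. Distal colonocytes express it strongly even when healthy, and proximal ones barely do. Your mean would be inflated, your variance could partly reflect where you cut, and a true halving might look trivial.

Please size the experiment from a different pilot. Sample at one fixed distance from the anus, and stain for neutrophil elastase, EpCAM and DAPI. Count only elastase-positive, EpCAM-negative cells, including healthy distal tissue that should score near zero. Then calculate group size from each mouse's count per length of muscularis mucosae.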